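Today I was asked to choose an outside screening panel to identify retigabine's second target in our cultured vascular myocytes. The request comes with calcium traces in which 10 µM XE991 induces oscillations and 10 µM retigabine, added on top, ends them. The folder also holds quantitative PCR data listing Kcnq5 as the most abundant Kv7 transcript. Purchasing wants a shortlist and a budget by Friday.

A quick shortlist would commit money to a second target that these traces do not establish. Kcnq5 encodes Kv7.5, and 10 µM XE991 can leave half or more of the current through channels containing it. That loss may start oscillations, yet retigabine need only double the rest to cancel it, and can even exceed baseline. With Kv7.4 dominant, I would expect hardly any restoration.

My budget will therefore fund staining for Kv7.5 and patch recordings first. I need currents under vehicle (Iv), blocker (Ix), and the drug pair (Ir), plus a Kv7.4 benchmark. I will compute (Ir − Ix)/(Iv − Ix) and read one as full recovery. I also want simultaneous voltage and calcium traces at increasing XE991 concentrations. Repolarization and silencing that both dwindle as block deepens would favor Kv7, without excluding other actions.

Since the literature is divided, our own cells must settle this. I will request the panel, starting with calcium channels, if retigabine still stops oscillations when we have measured virtually complete block.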